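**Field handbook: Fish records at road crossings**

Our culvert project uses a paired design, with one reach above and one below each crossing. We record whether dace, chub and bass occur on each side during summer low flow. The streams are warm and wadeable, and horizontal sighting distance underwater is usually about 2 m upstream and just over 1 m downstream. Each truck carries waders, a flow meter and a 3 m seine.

Snorkel both reaches whenever visibility exceeds 1 m, including the hazier side.

1. Measure visibility before choosing gear. Water that looks marginal invites netting, but seine detection also falls with clarity. Snorkeling can still lead near 1 m, and often detects these fishes two to three times as frequently.
2. Cover 100 to 200 m in good daylight, heading upstream at roughly 2 m per minute. Use two lanes in wider channels so that all wadeable habitat is searched.
3. Include the deeper water, because depth up to about 0.4 m helps a snorkeler and does nothing for a seine. Walk and scan wherever your mask will not submerge.
4. Return at least once that season, since one blank visit cannot establish absence.
5. Log clarity, depth, velocity and temperature for the occupancy model. Otherwise, poorer detection on one side could pass for a culvert effect.
6. Use capture gear below 1 m visibility, in reaches too shallow to snorkel, or when specimens are needed. For bottom-dwelling or hiding species, the advantage is uncertain, so try both methods, seining last because it disturbs the habitat.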